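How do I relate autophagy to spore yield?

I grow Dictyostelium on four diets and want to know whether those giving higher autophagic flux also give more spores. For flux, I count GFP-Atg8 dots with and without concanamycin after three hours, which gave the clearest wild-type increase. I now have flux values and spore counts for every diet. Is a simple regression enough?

Check the flux values first. Concanamycin can add nonautophagic dots even in healthy cells, and if diets differ in this, your slope will mislead.

Put your reporter into a matched atg1 knockout and follow both strains over time on every diet, subtracting vehicle counts from drug counts. Wait at least until lysosomes are impaired and wild type reliably gains dots, but stop before the knockout's difference moves away from zero, accepting an incomplete block. Confirm one such time for all diets, remeasure there if three hours fails, and then fit your regression.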